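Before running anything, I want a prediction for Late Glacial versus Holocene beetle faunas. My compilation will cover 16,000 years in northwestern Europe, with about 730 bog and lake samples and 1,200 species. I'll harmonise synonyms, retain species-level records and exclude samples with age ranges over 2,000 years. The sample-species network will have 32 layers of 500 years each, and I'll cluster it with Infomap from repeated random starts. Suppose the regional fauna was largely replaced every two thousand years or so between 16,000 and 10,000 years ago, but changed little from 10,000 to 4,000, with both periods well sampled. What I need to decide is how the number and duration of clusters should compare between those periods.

Expect more, shorter-lived clusters in the Late Glacial and fewer, longer-lived ones in the Holocene. Between 16,000 and 10,000 years ago, there should be roughly three successive major clusters, each lasting about 2,000 years, or four layers. Between 10,000 and 4,000 years ago, there should be one dominant cluster spanning most or all of the 6,000 years, or twelve layers. Small local or habitat clusters may appear in either period.

The reason is that Infomap groups samples and species among which a random walk tends to remain. When the fauna is largely replaced, few species connect the earlier samples with the later ones, so describing them as separate modules is more efficient. When the same species persist, the walk moves readily across layers and they stay in one module.

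The 500-year bins are arbitrary, so could they produce this contrast themselves? They would need to be about as long as the faunal phases, merging distinct faunas, or to treat the two periods differently. Here each Late Glacial phase spans about four bins, and both periods are well sampled and cut into twelve equal layers. A bin edge does not force a cluster boundary, because shared species link the layers. Moving the edges could shift a transition by roughly one bin, but it would not erase repeated replacement or create it in a stable fauna. The bin length will not change the comparison.

Samples with age ranges approaching 2,000 years will blur some transitions, so neighbouring clusters may overlap and their boundaries should be read as approximate. Repeated random starts will help avoid a poor partition. The working prediction is about three times as many major clusters in the earlier interval, each lasting about a third as long as the Holocene one.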